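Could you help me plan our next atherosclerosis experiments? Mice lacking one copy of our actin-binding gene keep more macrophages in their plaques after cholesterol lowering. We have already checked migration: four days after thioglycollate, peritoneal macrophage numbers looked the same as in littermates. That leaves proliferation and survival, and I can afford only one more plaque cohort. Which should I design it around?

The customary day-4 count cannot take migration off your list. At steady state, cell number equals influx divided by the per-cell loss rate, so cells that arrive and leave half as fast give the same total. That explanation is unproven, but a normal count can conceal a migration defect. Test movement before committing your cohort.

1. Pilot your lipopolysaccharide (LPS) batch, confirming that it clearly lowers wild-type macrophage recovery within four hours.
2. Give both genotypes 1 mL of 4% thioglycollate intraperitoneally. On day 4, randomize each to intraperitoneal LPS (1.25 µg in 250 µL) or PBS.
3. Lavage four hours later for absolute counts of live F4/80-positive macrophages, excluding eosinophils.
4. Calculate each genotype's retention, R = LPS count / PBS count, from geometric means.
5. Regress log counts on genotype, treatment, and their interaction. The exponentiated interaction is Q = mutant R / wild-type R, and values above 1 suggest impaired exit. For 80% power, allow about 32s²/(ln Q)² mice per arm, where s is the pilot standard deviation of natural-log counts.
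6. Whatever you find, run transwells with LPS-unexposed macrophages from about six mice per genotype. Seed 100,000 cells in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 below. Count the underside at 18 hours, comparing basal and stimulated migration separately.

If Q's confidence interval lies above 1 and transwell migration is reduced, build cell tracking into the plaque cohort. If both assays' intervals fall within equivalence margins chosen beforehand, prioritize proliferation and survival, which you can stain for in adjacent sections. Anything else leaves migration open. Should the assays conflict, check viability and LPS-induced cytokines, since death, adhesion, clotting, or altered LPS sensing can also change recovery.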